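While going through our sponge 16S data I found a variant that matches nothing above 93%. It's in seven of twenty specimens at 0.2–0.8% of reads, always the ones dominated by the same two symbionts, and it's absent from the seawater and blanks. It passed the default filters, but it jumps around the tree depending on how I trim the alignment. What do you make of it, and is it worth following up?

My best bet is a chimera of the two symbionts, which would recur in exactly those specimens and jump around the tree as trimming favours one parent or the other. Passing default filters doesn't clear it, because chimera callers miss many. Nor would using a high-fidelity polymerase, since fidelity describes base errors, while chimeras form when unfinished strands prime on related templates.

Do the chimera check first, since it takes minutes. Align all three and look for a switch from one parent to the other, then BLAST each half separately. Discard the variant if the parents explain it. Otherwise, two possibilities remain:

- An organelle or off-target sequence could also place badly, so search NCBI nt and check that it aligns as 16S throughout.
- It could be a real, rare sponge associate. A 93% match is plausible for sponge bacteria, and short, divergent reads often wander around trees.

If it survives both checks, it deserves a cheap follow-up. Pair a specific primer with a universal one, sequence a longer fragment from fresh extracts, and rebuild the tree.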